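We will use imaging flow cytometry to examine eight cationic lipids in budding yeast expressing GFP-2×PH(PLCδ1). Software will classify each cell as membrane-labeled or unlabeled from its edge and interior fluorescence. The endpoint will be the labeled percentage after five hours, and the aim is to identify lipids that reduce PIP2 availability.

Calling a lipid inactive from normal cells alone could be wrong. By microscopy in YPH499, neomycin reduces labeling only after partial PIP2 depletion, and we will check for that pattern here.

We will therefore induce myristoylated p110α or its kinase-dead counterpart with 2% galactose during exposure to vehicle, lipid, or 5 mg/mL neomycin. Live-cell percentages will be compared with each strain's own vehicle value. Responses will not establish sequestration, since leakiness or fragility remains possible. We will record a negative only when sensitized cells are unresponsive, induction is confirmed, and neomycin works.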